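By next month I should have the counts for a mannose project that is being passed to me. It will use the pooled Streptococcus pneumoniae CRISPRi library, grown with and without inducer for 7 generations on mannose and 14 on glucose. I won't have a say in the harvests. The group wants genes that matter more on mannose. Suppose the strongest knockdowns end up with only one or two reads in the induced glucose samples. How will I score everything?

I can't just put everything on a per-generation scale. With a pneumococcal CRISPRi pool, log2 fold changes don't grow in proportion between 7- and 14-generation conditions. Those nearly empty guides worry me too. A guide that runs out of reads can't register further loss, so halving its glucose value could make a generally essential gene look mannose-specific.

I'll start by plotting glucose against mannose values, with the low-count guides circled. If the others sit on a straight line with slope near two, I'll scale them and record the circled ones as "at least this depleted."

If well-covered guides miss that line too, the plot alone won't tell me why. I'll ask for glucose cultures harvested at both lengths, treated identically. Proportional values there would point toward medium or handling, which I should leave in the data. Continued disagreement would justify a rerun at equal generations.

I'll write the plotting script now and release the gene ranking only after working through those branches.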